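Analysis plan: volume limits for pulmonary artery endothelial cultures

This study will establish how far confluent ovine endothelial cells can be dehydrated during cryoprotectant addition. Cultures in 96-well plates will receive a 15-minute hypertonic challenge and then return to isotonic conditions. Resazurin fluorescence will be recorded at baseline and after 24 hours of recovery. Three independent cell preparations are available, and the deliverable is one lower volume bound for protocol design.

Solute identity will be a factor in the primary analysis. A sugar-only design cannot isolate volume, because endothelial monolayers may fare worse in sucrose than in NaCl of equal nominal osmolality. Since the literature is divided, the difference will be estimated here without assuming its sign.

Each plate will carry both solutes at eight matched levels spanning 500 to 4000 mOsm/kg. Osmolalities will be measured, and any unverified values will be flagged.

Yield is defined as a well's recovery-to-baseline signal ratio divided by the corresponding ratio for equally washed isotonic wells. Each solute will receive its own fit of Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM denoting osmolality above isotonic and A, B and C estimated from the data.

Concordant fits will support shrinkage as the cause of injury. Discordant fits will trigger repeat osmometry and inspection for cell loss.

The selected osmolality must precede any appreciable decline for the more damaging solute. The reported bound, a fraction of osmotically active volume, will be isotonic divided by selected osmolality. It remains provisional until tested with the entire cryoprotectant protocol.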